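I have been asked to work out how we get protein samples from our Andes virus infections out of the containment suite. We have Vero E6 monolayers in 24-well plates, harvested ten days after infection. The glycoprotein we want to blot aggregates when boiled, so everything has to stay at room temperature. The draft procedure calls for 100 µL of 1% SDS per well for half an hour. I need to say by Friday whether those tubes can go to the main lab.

I cannot approve this just because SDS denatures proteins strongly. Hantavirus-infected monolayers can stay infectious through exactly this treatment, even though SDS works well on free virus. I will start with the milder 0.5% NP-40 for 30 minutes. Support for it is limited, so I must test our complete buffer on our fullest wells. I will remove detergent by dilution and ultrafiltration, culture the retained material for at least 7–9 days, and check the supernatant by immunostained plaque assay. Saline-treated and spiked-lysate controls must grow. Tubes leave only with every treated replicate negative and biosafety approval.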